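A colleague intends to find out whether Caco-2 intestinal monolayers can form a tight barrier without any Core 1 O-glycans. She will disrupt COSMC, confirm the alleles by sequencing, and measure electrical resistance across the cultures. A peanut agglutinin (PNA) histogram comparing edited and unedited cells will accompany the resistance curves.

The plan needs a better reference for zero. A large drop from wild type can conceal a small remainder, and her question concerns complete loss. Weak PNA binding survives COSMC disruption in SH-SY5Y and HEK293, where in the latter it depends on the related gene COSMC2. Whether Caco-2 retains any has to be tested.

She should desialylate the cells (100 mU/ml neuraminidase, 37 °C, one hour), label them with biotinylated PNA at 0.2 μg/ml, and add a no-lectin sample to the cytometry run. Provided wild type stains strongly, a clone indistinguishable from that sample is usable, and the legend should read "Core 1 undetectable by PNA."

Any faint shift calls for one more comparison, with a verified C1GALT1 knockout made in Caco-2. That line has no synthase, so equal staining means the shift is background and her clone can stay. Staining above it points to surviving Core 1, though it would not identify COSMC2 as the reason. With that outcome, she should grow her monolayers from the C1GALT1 knockout.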